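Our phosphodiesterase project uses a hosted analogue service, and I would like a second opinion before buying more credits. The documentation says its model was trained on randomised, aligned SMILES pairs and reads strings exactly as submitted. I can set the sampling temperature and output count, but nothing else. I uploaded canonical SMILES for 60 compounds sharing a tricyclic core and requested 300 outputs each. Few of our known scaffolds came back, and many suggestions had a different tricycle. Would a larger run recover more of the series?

Probably, but change the atom order before paying for one. Models trained this way seem to leave the beginning of a string alone and rewrite later parts. If your uploads start in side groups, extra credits will buy many more altered tricycles. Placing the tricycle first may improve recall severalfold.

Identify its atoms by substructure search. In RDKit, apply RenumberAtoms with many random permutations, export with canonical=False, and consult _smilesAtomOutputOrder. Upload one version of each compound whose first atoms make up the tricycle, or the version that completes it soonest. Choosing a root inside it does not ensure this. You cannot force the output's prefix through this service, but the input order delivers most of the benefit anyway.

Set the temperature to 1.2 and aim for about 5,000 outputs each, since 300 will miss a lot. This has not been widely tested, so first run five compounds both ways at that budget. Proceed if more outputs keep the tricycle and each input recovers, on average, more known Bemis–Murcko scaffolds besides its own.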